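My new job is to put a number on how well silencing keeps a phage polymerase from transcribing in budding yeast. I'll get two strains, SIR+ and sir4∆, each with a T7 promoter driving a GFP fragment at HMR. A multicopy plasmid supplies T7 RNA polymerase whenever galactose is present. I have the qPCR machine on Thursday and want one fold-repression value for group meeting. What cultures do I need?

Ordinarily I'd keep both strains in galactose throughout, but that makes a strong block look weak. Repression is about 2.5-fold that way, against about 200-fold two hours after induction, and nobody knows why. So I'll grow them in 2% raffinose with selection, add galactose to 2%, and harvest at two hours, checking that the sir4∆ signal is strong. I'll normalize to ACT1 and divide sir4∆ by SIR+. Continuous cultures would do only if they matched that ratio. Thursday's number will come from timed induction, with the time written beside it.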